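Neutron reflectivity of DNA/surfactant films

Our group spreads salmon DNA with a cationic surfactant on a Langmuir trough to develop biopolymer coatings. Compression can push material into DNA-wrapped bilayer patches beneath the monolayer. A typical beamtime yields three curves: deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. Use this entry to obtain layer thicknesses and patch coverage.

Each contrast is a different sample, and structures beneath a polyelectrolyte/surfactant monolayer may change with isotopic composition. Coverage can drop from around 40% to undetectable with deuterated surfactant on D2O, although neither direction nor size is established for DNA.

1. Simulate every contrast from zero to beyond the expected coverage, because two matching contrasts cannot vouch for a third. At zero, keep only the monolayer and its bound DNA.
2. Calculate each layer's scattering length density as Σφᵢρᵢ, summing volume fraction times component scattering length density, corrected for proton exchange. This shows what is visible: on D2O, deuterated patches register mainly through their DNA.
3. Tie the chain, headgroup and bound-DNA parameters to constrain the monolayer. Keep chains and headgroups equimolar for a single-chain surfactant.
4. Tie the deeper thicknesses, but fit bilayer and underlying DNA fractions per contrast, allowing zero. Otherwise, one curve can distort the shared DNA layer.
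5. Revert to full sharing unless separation clearly helps, since extra parameters can fit noise.
6. Record zero as "no extended structures resolved". Repeat films and run ellipsometry on each composition, because variability or misassigned DNA could contribute.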